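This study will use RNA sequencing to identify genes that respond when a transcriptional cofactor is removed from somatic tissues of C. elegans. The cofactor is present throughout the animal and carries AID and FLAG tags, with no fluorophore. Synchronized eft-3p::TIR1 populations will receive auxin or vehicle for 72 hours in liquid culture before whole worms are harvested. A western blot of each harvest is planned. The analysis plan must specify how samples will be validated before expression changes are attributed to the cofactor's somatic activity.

Validation will be done tissue by tissue, because a whole-worm blot cannot show which cells lost the cofactor. Over long treatments, eft-3p::TIR1 can deplete germline as well as somatic protein. This outcome varies between laboratories and may depend on the target, so we will assume neither loss nor preservation.

At harvest, we will immunostain an aliquot of each culture for FLAG and confirm somatic depletion. Tagged worms without TIR1 will provide the reference, since the driver can lower a target even in vehicle. Untagged driver worms, stained in parallel, will provide the background. We will locate each gonad's middle plane with a DNA stain and average three distal regions. Germline retention will equal (sample − background)/(reference − background).

If retention is near one and somatic staining is lost, we will attribute the expression changes to somatic depletion. If it is lower or unmeasurable, we will add sun-1p::TIR1 and single-tissue driver cultures, verifying germline loss and preservation respectively. We will call a response somatic only if it recurs with germline protein demonstrably retained.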